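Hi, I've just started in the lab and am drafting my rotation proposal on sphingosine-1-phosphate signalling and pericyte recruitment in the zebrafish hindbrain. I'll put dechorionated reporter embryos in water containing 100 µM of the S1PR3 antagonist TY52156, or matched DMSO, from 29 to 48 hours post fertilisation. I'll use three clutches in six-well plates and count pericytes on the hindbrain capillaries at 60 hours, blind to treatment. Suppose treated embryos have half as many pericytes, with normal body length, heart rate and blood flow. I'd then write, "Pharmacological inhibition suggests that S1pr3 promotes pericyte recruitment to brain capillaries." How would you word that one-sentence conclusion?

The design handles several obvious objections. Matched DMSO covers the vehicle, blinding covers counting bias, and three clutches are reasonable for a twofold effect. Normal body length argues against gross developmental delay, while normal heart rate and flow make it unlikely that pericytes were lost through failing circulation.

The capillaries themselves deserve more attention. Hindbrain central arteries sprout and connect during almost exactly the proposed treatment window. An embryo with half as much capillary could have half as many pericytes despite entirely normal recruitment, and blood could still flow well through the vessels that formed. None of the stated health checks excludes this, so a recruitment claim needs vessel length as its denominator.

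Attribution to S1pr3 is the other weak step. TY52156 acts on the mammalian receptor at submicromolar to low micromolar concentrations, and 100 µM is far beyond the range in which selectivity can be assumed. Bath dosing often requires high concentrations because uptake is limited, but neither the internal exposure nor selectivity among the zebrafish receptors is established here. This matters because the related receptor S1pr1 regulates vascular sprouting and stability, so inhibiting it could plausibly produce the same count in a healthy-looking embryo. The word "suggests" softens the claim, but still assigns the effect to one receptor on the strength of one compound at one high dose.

None of this establishes that S1pr3 is even among the receptors blocked. Treating S1pr1 as a possible extra target assumes that the advertised one carries over to fish. Could the preference have changed altogether? If so, an off-target caveat would still send readers towards the wrong gene.

The stated facts allow that possibility but cannot decide it. It is only through experiment in zebrafish embryos that TY52156, at 100 µM in the water, has been seen to behave as a selective S1pr1 antagonist. Why it does is unresolved, and the evidence is slim and indirect, so the attribution should stay provisional. It also generally leaves these capillaries developing normally when given alone, which eases the concern about vessel length.

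I would write, "TY52156 halved hindbrain pericyte number, suggesting a role in pericyte recruitment for S1pr1, the drug's likely target in zebrafish despite its mammalian S1PR3 label." To cover the remaining risks, compare its rescue of s1pr1 and s1pr3a overexpression at your dose, and express the counts per capillary length.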